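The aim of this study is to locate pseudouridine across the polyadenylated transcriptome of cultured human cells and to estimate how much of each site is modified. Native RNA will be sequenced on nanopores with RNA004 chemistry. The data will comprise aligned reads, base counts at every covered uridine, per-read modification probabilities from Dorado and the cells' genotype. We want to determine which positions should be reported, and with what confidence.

Sites will be defined by Dorado occupancy relative to unmodified RNA. A U-to-C miscall will not be a condition of inclusion, because certain fully modified sequences fall short of even a 10% mismatch threshold despite being readily detected by the model.

**Control.** Unmodified RNA will be made by in vitro transcription and analysed with the same model and thresholds as the native sample.

**Local check.** As results are not consistent between laboratories, we will examine several positions independently shown to be highly pseudouridylated in this cell type, each covered by at least 20 reads. Their C fractions and Dorado occupancies will be set beside the control values. Low mismatch with high occupancy will confirm omission of a mismatch filter. Mismatch well above background will be recorded as supporting evidence, though never as a measure of occupancy. If both measures are low, negative calls will be withheld until a synthetic standard has been tested.

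**Eligibility.** Genomic variants will be excluded. Each remaining position must have at least 20 reference-matching reads.

**Estimation.** Occupancy will be M/U, where U is the number of reference-matching reads and M is the number of those called modified. Where C calls are frequent, we will also give (M + C)/(U + C), with C the number of such calls. Pseudouridine can cause them, but the benefit of including them has not been established.

**Correction.** The control's false-positive rate for the 9-mer centred on each position will be subtracted from its occupancy.

**Reporting.** Every position with an adjusted occupancy of at least 20% will be reported, whatever its mismatch rate. Given that the model's accuracy at intermediate occupancy and in different contexts is uncertain, we will designate as high confidence those sites with independent support, such as chemical mapping in the same cells, and list the rest as candidates.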